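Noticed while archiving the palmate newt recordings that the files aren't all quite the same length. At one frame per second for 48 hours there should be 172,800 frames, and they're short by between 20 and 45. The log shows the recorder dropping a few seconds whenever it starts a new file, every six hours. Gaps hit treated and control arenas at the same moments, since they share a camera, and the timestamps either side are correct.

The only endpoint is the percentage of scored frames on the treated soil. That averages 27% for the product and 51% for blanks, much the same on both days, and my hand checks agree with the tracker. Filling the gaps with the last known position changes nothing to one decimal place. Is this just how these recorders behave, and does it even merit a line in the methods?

Yes, losing a few seconds at file changeover is common, and your data are fine. At worst you are missing 0.026% of frames, at the same moments in both groups, against a difference of 24 percentage points. Keep the analysis on scored frames, without filling the gaps.

It merits one line, mainly so that anyone opening the archive understands the frame counts: "Brief gaps at six-hourly file changes removed 20 to 45 frames per recording (less than 0.03%) simultaneously from treated and control arenas; occupancy was calculated from scored frames." Save the recorder log with the videos and carry on archiving.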